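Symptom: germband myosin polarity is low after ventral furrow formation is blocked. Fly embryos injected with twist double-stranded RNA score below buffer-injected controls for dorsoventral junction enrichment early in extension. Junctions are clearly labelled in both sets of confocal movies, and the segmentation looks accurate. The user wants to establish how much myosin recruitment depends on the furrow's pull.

Most people first redo the background subtraction or narrow the angle bins. Neither separates recruitment from rotation. The furrow draws myosin-rich junctions towards the dorsoventral axis, and junctions left 15° off that axis lose about 13% of their projected score while remaining just as enriched.

To separate the two:

1. Register the movies to the start of extension.
2. Model each cell's junction intensities, frame by frame, as I(θ) = m + a·cos2θ + b·sin2θ, with θ relative to the anteroposterior axis.
3. Convert to amplitude, A = √(a² + b²), before combining cells. Otherwise, scattered orientations will look like weak polarity.
4. Judge recruitment from A and dA/dt, with confidence intervals across embryos.
5. Judge alignment from |½·atan2(−b, −a)|.

Similar amplitudes with larger angles in the knockdown indicate an alignment defect, although a slight recruitment effect remains possible. Results from different laboratories are inconsistent, so look for a real amplitude deficit in your own embryos. Shuffle intensities within cells in both groups to make sure unequal noise is not creating or hiding one.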